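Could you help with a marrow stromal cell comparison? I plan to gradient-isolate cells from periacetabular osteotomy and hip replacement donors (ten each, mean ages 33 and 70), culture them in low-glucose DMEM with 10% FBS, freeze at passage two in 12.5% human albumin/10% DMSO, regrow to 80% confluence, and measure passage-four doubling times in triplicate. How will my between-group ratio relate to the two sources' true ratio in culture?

The detail that stands out is the freeze at passage two, because cells from older donors could plausibly tolerate it less well. If they were still recovering when you measured them, their doubling time would look too long and exaggerate the difference between groups.

Your timing makes that unlikely. Most thaw-related death, poor attachment and growth lag play out within the first few days. You regrow to 80% confluence and measure at passage four, roughly one to two weeks and several divisions later. Doubling time then describes the descendants of recovered cells. A vial with fewer survivors will take longer to fill its first flask, but that delay doesn't enter a measurement begun by reseeding counted, viable cells.

To distort the ratio, freezing would have to change lastingly which cells make up one group's cultures, or kill so many that the survivors approached senescence while catching up. For scale, recovery of 70% in one group and 90% in the other would cost only about a third of an extra doubling. Both groups also get the same conventional cryoprotection, 10% DMSO with albumin, at the same early passage. Any remaining effect should be small beside the variation between donors.

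Your ratio should therefore be a fair estimate of the two sources' true doubling-time ratio at passage four in this medium, within sampling error. Seed at the same density, count during exponential growth and average each donor's triplicates, giving ten independent values per group. Compare the log-transformed doubling times and report the ratio with its confidence interval. A replacement-to-osteotomy ratio convincingly above one would mean that the hip replacement cells really do grow more slowly under these conditions.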